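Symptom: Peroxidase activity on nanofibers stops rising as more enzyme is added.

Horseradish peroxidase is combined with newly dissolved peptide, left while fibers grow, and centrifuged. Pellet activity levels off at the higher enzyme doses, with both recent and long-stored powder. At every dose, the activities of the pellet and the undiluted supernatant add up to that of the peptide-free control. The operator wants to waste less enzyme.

Treat this as ordinary saturation of the support. Peptide monomers are a concern when activity disappears on contact with them, and the remedy then is to load preformed, washed fibers. Here all activity is accounted for, including that in the liquid containing leftover peptide, so the mixing order can stay. Hold peptide constant, reduce enzyme stepwise, and choose the highest dose that leaves little supernatant activity. Divide pellet activity by control activity to track recovery. To immobilize more peroxidase, scale up both components at that ratio.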